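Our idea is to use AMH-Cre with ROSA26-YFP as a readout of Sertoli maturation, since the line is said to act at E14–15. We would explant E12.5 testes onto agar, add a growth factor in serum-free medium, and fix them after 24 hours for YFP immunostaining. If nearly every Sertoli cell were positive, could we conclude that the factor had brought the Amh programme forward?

No, because "early" here is measured against a literature date for an irreversible mark. Such a date shows that the mark is present by then, and leaves open how long it has been there. Whenever the real start precedes an experiment, the treatment gets credit for something that had already happened.

Your testes could be yellow under the antibody before they ever meet the factor. You would then report accelerated maturation even if it did nothing, and a saturated reporter could not reveal a real effect either.

AMH-Cre can label essentially all Sertoli cells by E12.5 without any treatment, and a floxed target's protein can be gone roughly a day later. Experience differs between laboratories, so establish the timing in your colony. Immunostain freshly dissected gonads at E11.5 and E12.5, sexing the younger ones by PCR. If E11.5 proves negative, start there, culture one gonad with factor and its partner with vehicle, and compare labeled fractions at several times within the first day. If it is already labeled, documenting onset will take still earlier samples, and you should measure maturation another way.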